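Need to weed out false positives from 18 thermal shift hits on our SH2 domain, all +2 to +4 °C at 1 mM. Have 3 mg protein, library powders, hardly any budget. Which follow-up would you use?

I'd use a fluorescence polarisation competition assay with a labelled phosphotyrosine peptide known to bind your domain. It tests binding at the functional site independently of melting, needs well under 1 mg of protein, and costs little beyond the peptide if you can borrow a suitable reader.

Titrate protein against 10 to 20 nM peptide, then choose a concentration giving 50 to 80% binding. Test fresh stocks from your powders in duplicate twofold dilutions from 2 mM, using 20 µL in black 384-well plates, matched DMSO and 0.01% Triton X-100 to suppress aggregates. Include unlabelled peptide as a positive control, and compound plus probe without protein to catch optical interference.

While the peptide ships, repeat the melts as a dose series alongside an unrelated protein. Drop compounds that fail to repeat, precipitate or shift both proteins. Check the pH at the top concentration, and try 1 mM EDTA, with and without compound, to expose metal contamination. Trace metal from a powder can stabilise even a protein with no known metal site, so distrust shifts that vanish. Use HEPES, since phosphate competes for the pocket, and check the powders for phosphate or sulfate counterions, which can stabilise SH2 domains themselves.

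If you have cheap NMR access, STD NMR with peptide competition is better for very weak binders, which polarisation can miss. Save ITC for the best one or two, as it would quickly use up your protein.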